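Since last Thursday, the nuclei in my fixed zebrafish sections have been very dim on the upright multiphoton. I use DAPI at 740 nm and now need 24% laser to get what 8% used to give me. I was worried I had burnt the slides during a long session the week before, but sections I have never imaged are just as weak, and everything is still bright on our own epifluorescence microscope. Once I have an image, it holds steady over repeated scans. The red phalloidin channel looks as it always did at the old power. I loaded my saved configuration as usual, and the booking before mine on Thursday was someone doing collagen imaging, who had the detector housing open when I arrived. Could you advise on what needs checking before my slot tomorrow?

Most likely the collagen user left an SHG filter or dichroic in your blue detection path. Saved configurations don't restore manually swapped optics. Your slides are fine, and the normal red channel argues against a general laser problem. Tripling the power gives nine times the excitation, so you are collecting only about a ninth of your former signal.

Ask that user what they changed today, then check these in order with the facility manager, with the detectors off and the laser shuttered:

- Read the label on the blue emission filter. A narrow SHG bandpass rejects most DAPI light, so refit the usual one, typically about 460/50.
- Check that the original dichroic is back and that the cube is correctly oriented and fully seated.
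- Look for a polarisation analyser left in the path, and confirm the blue detector's cable and gain.

If you image phalloidin at a different wavelength, also have the power and mode locking checked at 740 nm.

Then test a previously good slide at 8% against an old image. Don't start at 24%, which could overload the detector once the filter is right. If the optics are correct but it stays dim, try the DAPI filter on another detector. A recovered signal there points to a faulty blue detector and gets you through tomorrow.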